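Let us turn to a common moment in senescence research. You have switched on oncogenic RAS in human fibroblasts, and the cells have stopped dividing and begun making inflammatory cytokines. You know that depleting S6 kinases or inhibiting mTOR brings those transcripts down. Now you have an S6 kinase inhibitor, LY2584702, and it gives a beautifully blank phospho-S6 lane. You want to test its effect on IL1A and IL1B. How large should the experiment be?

It should be much larger than that blank lane suggests. In these cells, the marker and the cytokines come apart. Knock down either kinase alone, and cytokines fall while phospho-S6 hardly moves. Add the drug, and phospho-S6 collapses while the two transcripts slip only a little. The reason is unsettled, and the evidence covers one compound in one model, so pilot your own system.

Take your expected effect from the same drug and endpoint. If you have no numbers, choose something slight, say 20%, and remember that this is a judgment. A reduction r corresponds to δ = −log2(1 − r) cycles, here 0.32. With within-group standard deviation σ, each group needs about 19(σ/δ)² + 2 replicates for 80% power at two-sided α = 0.025 per gene. At σ = 0.5, that is about 48. Had you expected a halving, you would have prepared seven.

If 48 is beyond you, aim to exclude a large effect with a confidence interval. Keep double knockdown and Torin1 alongside, so that a weak drug response is believable.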